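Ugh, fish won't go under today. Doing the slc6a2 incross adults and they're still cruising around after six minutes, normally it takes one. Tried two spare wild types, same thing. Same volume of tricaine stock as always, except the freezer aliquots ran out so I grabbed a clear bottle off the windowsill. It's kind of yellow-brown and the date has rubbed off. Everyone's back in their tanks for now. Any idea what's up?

That tricaine has almost certainly gone off. It degrades in light, and the yellow-brown color is the giveaway. Send it to chemical waste, and don't just add more, since its strength is unknown and the breakdown products may be toxic.

Make fresh stock at 4 g/L, buffer to pH 7 with Tris, and use about 4.2 mL per 100 mL of system water. One spare wild type should go under in a minute or two. If it doesn't, check the dilution and bath pH, since acidic tricaine works poorly, then try another lot of powder.

Give today's fish a day or two, watching their breathing and feeding, then start with a single slc6a2 fish, since mutants may respond differently. Freeze the remaining fresh stock in dated, foil-wrapped aliquots.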